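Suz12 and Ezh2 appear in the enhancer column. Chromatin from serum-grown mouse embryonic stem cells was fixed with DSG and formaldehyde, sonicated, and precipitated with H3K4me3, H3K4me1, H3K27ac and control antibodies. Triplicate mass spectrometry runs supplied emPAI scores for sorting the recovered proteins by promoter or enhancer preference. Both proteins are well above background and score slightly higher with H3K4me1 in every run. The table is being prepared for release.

The usual rule assigns each protein to the mark that recovers more of it, but this assumes that all promoter binders sit on fragments rich in H3K4me3. Polycomb proteins cover wide stretches around repressed promoters, where both marks are similarly low. The pulldown samples that entire territory, giving near ties that tend to put PRC2 wrongly among enhancer binders. Repeating the run will repeat the error.

To correct the table, average the replicates, retain proteins at least fivefold over control, and add an H3K4me3/H3K4me1 column. Mark every PRC1 and PRC2 subunit unreliable, regardless of its ratio. Replace their enhancer labels with "possible binding around repressed promoters," and label other near ties ambiguous.

For proteins with emPAI of about 0.1 or more, divide the H3K27ac score by the larger methylation score. A low result alongside a near tie is consistent with repression but is not proof.

No general near-tie cutoff is established. Derive yours from the margins of calls that ChIP-seq contradicts, inspecting entire bound regions plus several kilobases on either side.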